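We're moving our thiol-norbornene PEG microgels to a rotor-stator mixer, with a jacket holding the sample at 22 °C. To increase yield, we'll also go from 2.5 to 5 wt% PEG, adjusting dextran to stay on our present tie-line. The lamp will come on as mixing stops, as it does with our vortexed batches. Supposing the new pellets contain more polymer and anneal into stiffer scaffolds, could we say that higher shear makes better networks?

Heating by the rotor is what most reviewers would query, but your jacket controls that. What I would question is treating two recipes as equivalent because they would separate into the same phases, when neither is given time to do so. A structure fixed directly after agitation can carry a record of the total ingredients, whatever its equilibrium composition would have been.

You are doubling total PEG while changing the mixer. The shared tie-line makes the first change look like a matter of yield alone, so any effect it has on the particles would be attributed to shear.

For vortexed PEG-dextran mixtures cured without delay, pellet polymer content climbs roughly linearly with overall PEG, even when the PEG-rich endpoint stays put. This is probably because mixing partly homogenizes the phases. Stiffness also tends to rise with overall PEG, and with a lower ratio of dextran-rich to PEG-rich volume, and your new recipe moves both in the stiffening direction. You could therefore get your supposed result without changing instruments. I suspect that a rotor-stator shows the same dependence, but it needs its own calibration.

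Run 2.5, 3.5 and 5% PEG on both mixers, using identical recipes. Keep the time to illumination short and equal, since a long wait can itself raise polymer content. On the new mixer, add a 3.5% batch from another tie-line, which should match its partner if overall PEG still governs. Measure washed, swollen, identically packed pellets by thermogravimetry, and fit content against overall PEG, with an intercept, for each instrument. Attribute to the mixer only those differences in content or scaffold modulus that remain at the same overall PEG and volume ratio.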